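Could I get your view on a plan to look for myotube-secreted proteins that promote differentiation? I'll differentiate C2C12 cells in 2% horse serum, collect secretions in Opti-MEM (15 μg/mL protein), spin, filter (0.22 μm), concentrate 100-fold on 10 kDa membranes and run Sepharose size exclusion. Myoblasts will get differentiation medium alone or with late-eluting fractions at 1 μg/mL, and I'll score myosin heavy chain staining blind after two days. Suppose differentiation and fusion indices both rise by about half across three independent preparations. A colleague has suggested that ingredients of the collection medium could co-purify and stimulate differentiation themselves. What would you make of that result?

Let's start with what a conditioned-medium experiment relies on: the protein we collect should come from the cells. That is reasonable for washed cultures in protein-free basal medium, but Opti-MEM contains insulin and transferrin. Its 15 μg/mL would become as much as 1.5 mg/mL after concentration and could rival or exceed what the myotubes secrete.

Transferrin, at about 80 kDa, will be retained and will elute late on the Sepharose resins used to separate vesicles from soluble protein. It may make up much of our dose. However, 2% horse serum already supplies roughly tens of micrograms of transferrin per millilitre, so less than one more is unlikely to explain the effect.

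Insulin is more troubling because it promotes C2C12 differentiation at nanomolar concentrations. We might expect a 5.8 kDa monomer to pass a 10 kDa membrane, but cutoffs are not sharp, and insulin can self-associate and be partly retained. Whatever remains will also elute late. If it makes up just 1% of our 1 μg/mL dose, we add 10 ng/mL, or about 1.7 nM, far above the insulin supplied by the diluted serum. A few percent could plausibly raise both indices by half. Three preparations would reproduce that carryover, and differentiation medium alone would not reveal it.

So your colleague's concern holds. We could say that the fractions promote differentiation, but we could not credit myotube-secreted proteins. We need unconditioned Opti-MEM taken through the same incubation, concentration and column, with the same fractions added at matched starting-volume equivalents. Measuring insulin in both sets, or collecting in unsupplemented DMEM, would help settle the source. Only activity above the processed blank would point to something from the myotubes.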